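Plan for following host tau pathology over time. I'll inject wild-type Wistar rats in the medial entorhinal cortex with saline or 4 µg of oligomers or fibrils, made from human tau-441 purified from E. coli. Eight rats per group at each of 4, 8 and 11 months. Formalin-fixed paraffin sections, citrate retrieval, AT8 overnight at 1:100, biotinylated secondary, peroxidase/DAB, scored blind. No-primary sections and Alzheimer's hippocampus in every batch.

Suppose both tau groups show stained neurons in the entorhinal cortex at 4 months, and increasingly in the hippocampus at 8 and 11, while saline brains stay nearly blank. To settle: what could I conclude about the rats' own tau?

Let's start with what the tau groups have that the saline group lacks, which includes the injected human protein itself. AT8 recognises tau phosphorylated at Ser202 and Thr205 in both species, so could we just be staining the inoculum? Tau made in E. coli is unphosphorylated, so it starts out invisible to AT8. Rat kinases could modify some after uptake, but to explain our result, a single 4 µg dose would have to survive for months, move into the hippocampus and stain ever more neurons through month 11. That material can only be cleared or redistributed, whereas the rats continually make their own tau. A small contribution near the injection site is possible, but it is an unlikely explanation for the expanding pattern.

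Next we ask whether background really cancels. If tau injections cause more inflammation than saline, an anti-mouse secondary might detect leaked rat IgG, or we might see more endogenous peroxidase or biotin signal. Those would also appear without primary antibody, so provided our no-primary sections include tau-injected brains, we have that covered. Age and needle injury are matched by the saline rats at each time point.

That leaves the cause of the response. Saline does not control for foreign protein or bacterial endotoxin, which can promote tau phosphorylation. However, a single inflammatory insult fits poorly with progression into a connected region many months later, and the phosphorylated tau would still be the rats' own.

So we can reasonably conclude that both preparations induce progressive, abnormal phosphorylation of endogenous rat tau, first in the entorhinal cortex and later in the hippocampus, consistent with seeded spread along their connections. AT8 alone does not establish tangles or templated aggregation. For that stronger claim we would add silver or thioflavin staining, or show rat tau in the sarkosyl-insoluble fraction with a rodent-specific antibody.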